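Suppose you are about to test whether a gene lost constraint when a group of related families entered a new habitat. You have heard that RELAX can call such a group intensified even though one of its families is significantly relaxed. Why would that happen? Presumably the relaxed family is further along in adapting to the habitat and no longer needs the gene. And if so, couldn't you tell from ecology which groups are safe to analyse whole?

Test each major subclade, however alike their ecology looks. The reversal you heard about is real. In the sodium channel gene SCNN1D, intensification in eared seals masks relaxation in true seals, and those are close relatives living in the sea.

Now, your "why" contains two questions. The masking we can explain exactly. RELAX gives all test branches one K, and one number cannot be both above 1 for intensification and below 1 for relaxation. Why the families differ is another matter. Your story about no longer needing the gene is a conjecture, and K cannot confirm it. Nor would I estimate from one gene how often families disagree.

So pick your families beforehand. Run each on the existing alignment against one fixed outside reference, with the other focal families kept out of it. Correct for multiple testing, compare each K with the whole-group value, and look at where any inactivating mutations fall. If your families point the same way, quote the whole-group result. If they are significantly opposed, write them up one by one and make no claim for the group.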